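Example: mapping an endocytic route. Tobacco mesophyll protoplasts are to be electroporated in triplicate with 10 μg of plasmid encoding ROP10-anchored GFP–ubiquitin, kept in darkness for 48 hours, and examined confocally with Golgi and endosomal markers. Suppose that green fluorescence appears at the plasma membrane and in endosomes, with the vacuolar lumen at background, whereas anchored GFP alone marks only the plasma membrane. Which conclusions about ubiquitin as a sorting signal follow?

A newly made reporter molecule acquires its lipid anchor and settles on the cytosolic face of the plasma membrane. Without ubiquitin it stays there. With ubiquitin it can be captured by endocytic adaptors and reach endosomes within minutes to tens of minutes. To enter the vacuolar lumen, it must then remain attached to the membrane and be packaged into the internal vesicles of a multivesicular endosome. That journey takes roughly hours, so 48 hours is ample.

The main concern is that the molecule might complete the journey and then disappear, since the vacuole is acidic and rich in proteases. In illuminated plant cells, vacuolar GFP is indeed lost rapidly. That loss is strongly promoted by light, however, and these cells wait in darkness, where the GFP core persists and routinely gives visible luminal fluorescence. A few minutes of mounting and imaging should not destroy a pool built up over two days. Acidity and dilution could hide a trickle, but are unlikely to hide the main destination of a well-expressed reporter.

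The cell, meanwhile, spends two days without photosynthesis and may begin autophagy. This would tend to add GFP to the vacuole, which is not seen. Nor does general stress explain the endosomes, because cells expressing anchored GFP alone experience the same conditions and keep it at the surface.

The results therefore support ubiquitin being sufficient to sort this plasma membrane reporter into endosomes, most plausibly by endocytosis, but insufficient to drive detectable delivery to the vacuolar lumen. The reporter probably recycles or fails to enter internal vesicles. This conclusion applies to this lipid-anchored fusion and does not exclude ubiquitin directing transmembrane cargo to the vacuole, or a minor flux below the detection limit.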